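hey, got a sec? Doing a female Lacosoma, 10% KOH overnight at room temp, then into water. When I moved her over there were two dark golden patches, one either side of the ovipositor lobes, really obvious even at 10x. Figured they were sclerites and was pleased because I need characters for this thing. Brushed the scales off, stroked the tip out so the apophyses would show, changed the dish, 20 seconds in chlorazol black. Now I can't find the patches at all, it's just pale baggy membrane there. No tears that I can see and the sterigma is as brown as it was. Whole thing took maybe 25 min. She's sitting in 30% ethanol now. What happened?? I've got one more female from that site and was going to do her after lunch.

Most likely those were tightly packed bristles or scales sitting in membranous pockets, and brushing and extending the tip emptied them. Extension alone can push most out. The baggy membrane would be the pockets. Sclerites should leave tears, and bleaching would have affected the sterigma too. They could be her own, or deciduous male bristles left during mating, so don't use them as a character yet. The pockets themselves may give you one.

Don't empty the first dish! Search it, the brush and the second dish for golden clumps, and save any in glycerol. Then check the membrane at 200 to 400x. A dense field of empty sockets means they grew there, while none suggests they were lodged there.

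Less likely, extension just moved or folded the patches out of sight. Ease the tip back and look from both sides in transmitted light. Move her to 70% ethanol if she'll be waiting.

Do those checks before starting the second female. Photograph her tip dry and again straight after KOH, before any brushing or stroking. If she has patches, lift one with a fine pin, noting whether it's attached, then give it its own vial. Extend slowly, save anything from the other side separately, and repeat the photographs. Compare the bristles with any tufts on a male's genitalia, using separate dishes and tools. A match would suggest transfer without proving it. If she has no patches, she may be unmated, but empty pockets can't establish that.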